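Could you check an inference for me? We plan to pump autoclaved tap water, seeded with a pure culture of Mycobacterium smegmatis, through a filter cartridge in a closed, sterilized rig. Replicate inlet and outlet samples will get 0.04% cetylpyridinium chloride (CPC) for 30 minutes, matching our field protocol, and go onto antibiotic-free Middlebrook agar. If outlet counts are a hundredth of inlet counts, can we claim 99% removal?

You would be calling every colony a mycobacterium, so I first asked what else could grow. A total exaggerates its namesake when other things feed into it, and unequal contributions at inlet and outlet would distort your ratio.

That can happen in building water. CPC only thins out competing bacteria, and in stagnant first draws with high heterotrophic counts, fewer than a tenth of isolates may be confirmed as mycobacteria, even when mycobacterial qPCR is high.

But competitors must be alive in the sample to begin with. Your water is autoclaved, your rig is sterile, and you add one organism, so the colonies are that organism. Treat both sets of samples identically, count as usual, and report a 99% reduction in culturable M. smegmatis across the cartridge, with the spread among replicates.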